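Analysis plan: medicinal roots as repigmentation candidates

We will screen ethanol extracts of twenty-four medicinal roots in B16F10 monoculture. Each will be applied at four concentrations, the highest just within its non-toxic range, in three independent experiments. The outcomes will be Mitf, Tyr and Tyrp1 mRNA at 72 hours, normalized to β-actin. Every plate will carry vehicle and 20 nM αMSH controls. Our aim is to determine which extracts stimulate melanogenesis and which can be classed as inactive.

Conventionally, an extract that matches vehicle on a plate with a responsive positive control is scored inactive. That rule can miss melanogenic extracts that raise these transcripts only with low αMSH or keratinocytes present.

All initial negatives will therefore be retested together with 0.2 nM αMSH. Fold change at 72 hours will be 2^(−ΔΔCt) relative to wells receiving only that αMSH dose, which we will reduce if it differs from vehicle. Extracts positive only on retesting will be recorded as "active with priming". Those still negative will proceed to keratinocyte co-culture before final classification.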